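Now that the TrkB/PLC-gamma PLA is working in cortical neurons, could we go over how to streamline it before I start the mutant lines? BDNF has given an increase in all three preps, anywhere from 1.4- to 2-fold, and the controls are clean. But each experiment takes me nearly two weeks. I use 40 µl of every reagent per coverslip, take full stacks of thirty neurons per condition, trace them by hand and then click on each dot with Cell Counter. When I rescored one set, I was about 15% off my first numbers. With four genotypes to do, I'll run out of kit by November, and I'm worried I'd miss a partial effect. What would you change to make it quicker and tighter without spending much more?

I'd automate the counting first, since that should save the most time and remove your 15% rescoring drift. Use your three existing preps to build a Fiji or CellProfiler pipeline that masks neurons from a MAP2 or cell-fill channel and detects dots on a maximum projection. Find Maxima after a light blur is usually enough for counting. Set the prominence using negative controls, check it against about twenty hand-counted cells, then lock it. Report dots per masked area and review the overlays blind.

If BDNF clusters TrkB, part of the response could show up as larger or brighter spots, which Find Maxima won't measure. This varies between labs and may not apply here, so before starting the mutants, check spot area and integrated intensity in those same preps with Analyze Particles, using one threshold per prep and no watershed. Keep counts as your readout unless another measure separates BDNF from untreated neurons more reproducibly.

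Next, cut the volume. Inverting 12 or 13 mm coverslips onto 15 to 20 µl drops on Parafilm in a humid chamber should at least double what's left of your kit. Keep concentrations unchanged and washes generous, and compare once against 40 µl. Removable small-well chambers are an alternative if flipping damages the neurons, but avoid changing culture format unless you need to.

For imaging, take fields containing several neurons, chosen without looking at the PLA channel. Try reanalyzing your old stacks with every second slice and only 15 to 20 neurons. If the fold changes and their precision hold up, acquire that way from now on. Extra preps will generally help more than extra neurons.

To catch a partial effect, run wild type alongside the mutants in each prep, with and without BDNF, ideally on duplicate coverslips with one master mix. Keep culture age, density, stimulation time and amplification time fixed, and use single-use BDNF aliquots. Analyze log-transformed prep means with prep as a block, testing the genotype-by-BDNF interaction. Check TrkB levels too, since lower expression could mimic weaker recruitment.

With a 1.4- to 2-fold response, three preps could easily miss a halving. I'd provisionally plan on six, then refine that using the variance from your automated recount. Work out the reagent total now, and if it's tight, keep one set of negative controls per staining run and drop duplicate coverslips before dropping preps.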